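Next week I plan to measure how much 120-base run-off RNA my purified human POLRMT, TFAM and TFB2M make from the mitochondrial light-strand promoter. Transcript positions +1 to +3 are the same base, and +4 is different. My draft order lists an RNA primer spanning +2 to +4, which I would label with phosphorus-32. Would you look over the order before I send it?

Change it to the trimer spanning +1 to +3. Ending on the different base looks like protection against slipping, but with your proteins and promoter, given a single nucleotide, that shifted trimer primes poorly. Shortening to a dinucleotide also backfires under those conditions, producing extra copies or a dead end. The three identical bases prime efficiently and specifically.

Label the 5′ phosphate and use 10 µM trimer with all four nucleotides at 500 µM. Keep unextended primer on the gel, and report primed yield as 10 µM × run-off counts ÷ total lane counts.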